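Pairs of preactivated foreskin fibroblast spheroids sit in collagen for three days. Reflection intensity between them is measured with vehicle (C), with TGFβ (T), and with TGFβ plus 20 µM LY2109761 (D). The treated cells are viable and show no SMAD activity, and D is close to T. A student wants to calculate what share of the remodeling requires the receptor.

As a simple model, write D = C + (1 − b)(T − C) + S, where b is the fraction blocked and S is remodeling caused by the drug. Measured inhibition is then (T − D)/(T − C) = b − S/(T − C), so S can cancel a complete block.

LY2109761 can produce S through MEK–ERK at 20 µM, unnoticed by SMAD or viability assays, while inhibiting near 2 µM. Because that window may shift between cultures, titrate threefold from 0.25 to 20 µM. Estimate S as drug alone minus vehicle, and read b where SMAD is silent and S is negligible.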